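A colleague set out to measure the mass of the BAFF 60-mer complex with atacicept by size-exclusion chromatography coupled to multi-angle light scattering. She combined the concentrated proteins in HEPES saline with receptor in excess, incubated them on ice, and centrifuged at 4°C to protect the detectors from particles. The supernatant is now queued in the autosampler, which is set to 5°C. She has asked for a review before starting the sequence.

That vial probably contains little besides atacicept, because cold sends almost all of this complex into the pellet. She should retrieve the centrifuge tube and add room-temperature buffer to the solid before writing it off as crosslinked protein. Warming should release intact, coated 60-mers. Once it clears, she should spin and chromatograph it at room temperature, with the autosampler cooling switched off so that it does not precipitate again before injection. Negative-stain images of the early peak can then show whether her mass describes single particles or aggregates.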